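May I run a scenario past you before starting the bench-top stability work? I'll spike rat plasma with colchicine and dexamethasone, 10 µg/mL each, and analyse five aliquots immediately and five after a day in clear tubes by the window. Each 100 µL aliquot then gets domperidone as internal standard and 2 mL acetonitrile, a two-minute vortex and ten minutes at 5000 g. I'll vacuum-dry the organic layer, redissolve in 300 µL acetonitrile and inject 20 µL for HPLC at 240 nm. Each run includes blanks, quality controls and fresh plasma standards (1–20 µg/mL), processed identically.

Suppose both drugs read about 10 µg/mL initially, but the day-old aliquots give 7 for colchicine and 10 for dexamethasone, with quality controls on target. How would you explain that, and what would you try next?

The apparent 30% loss affects one drug only, so the question is which step distinguishes both the drugs and the two sets of aliquots.

Acetonitrile precipitates protein that can trap drug, while vacuum drying and redissolving can leave some on the tube or in the residue. However, the plasma standards undergo the same losses. To explain the result, colchicine recovery would have to fall by 30% only in aged plasma. That is unlikely with twenty volumes of acetonitrile and a soluble, modestly protein-bound drug. Injecting in neat acetonitrile can distort peaks, but would do so for the standards too. A domperidone error or evaporation during storage would shift both drugs together.

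The storage tube and plasma could also act during the day. Yet adsorption would have to remove 3 µg from each millilitre while sparing the more lipophilic dexamethasone, which is improbable. Rat plasma has active esterases and turns alkaline on standing, but colchicine should be fairly resistant under such mild conditions.

The clear wall also admits light. Colchicine's tropolone ring absorbs strongly near 350 nm, which passes through ordinary window glass, and it rearranges to lumicolchicines. Dexamethasone absorbs mainly at shorter wavelengths that the glass removes, so its survival fits. Any photoproduct co-eluting at 240 nm would make the measured loss an underestimate.

The likeliest explanation is therefore real photodegradation of about 30% of the colchicine, with dexamethasone stable under these conditions. The next experiment should place clear and foil-wrapped tubes side by side at the same temperature, sampled at about 0, 2, 4, 8 and 24 hours. Wrapped samples should stay near 10 µg/mL, while exposed ones lose colchicine and probably gain peaks lacking its 350 nm band. If so, samples and stocks should be handled in amber or wrapped tubes, and bench-top stability established under those conditions.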